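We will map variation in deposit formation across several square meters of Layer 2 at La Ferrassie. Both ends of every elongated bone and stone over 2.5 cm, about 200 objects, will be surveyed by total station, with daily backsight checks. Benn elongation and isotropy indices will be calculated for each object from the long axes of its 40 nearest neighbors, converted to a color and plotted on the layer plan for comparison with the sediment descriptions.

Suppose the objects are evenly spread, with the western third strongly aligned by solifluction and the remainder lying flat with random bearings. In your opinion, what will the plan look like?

Let's sketch the layer as a square of roughly six square meters, making the western third about 0.8 m wide. The true fabric is linear there and planar elsewhere, with a sharp boundary. Now we ask what each step adds.

First we touch both ends of each object to survey it. A few millimeters of nudging or pointing error on a 2.5 cm piece gives roughly 5 to 10 degrees of scatter, which backsight checks won't remove. That raises isotropy slightly, but we'd need tens of degrees to erase strong alignment.

Next we pool neighbors, which also blurs the map. Forty of 200 objects cover a fifth of the area, a circle about 1.2 m across, wider than our aligned strip. Only points near the western edge get almost purely aligned neighbors. At the boundary we get half of each, and aligned objects keep contributing for about 0.6 m eastward. Even a half-aligned sample gives an elongation of roughly 0.6, so the boundary will still look fairly linear.

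Then we turn the indices into colors, which displays sampling noise too. Forty random bearings typically give an elongation around 0.25, occasionally 0.4. Adjacent points share most of their neighbors, so these chance values form coherent patches that can look geological, though they will be weaker than the western signal.

So we should see a strongly linear color along the western edge, grading through a broad intermediate band, about half the plan's width in our sketch, into a mainly planar east with a few faint, more linear patches. Isotropy stays low throughout. The west-to-east contrast is real, but the gradual transition and eastern patches come from the method, so we shouldn't read them as waning solifluction or separate flows. To locate the boundary, we should overlay the individual long axes, then compare indices for separate groups defined by the sediment descriptions.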